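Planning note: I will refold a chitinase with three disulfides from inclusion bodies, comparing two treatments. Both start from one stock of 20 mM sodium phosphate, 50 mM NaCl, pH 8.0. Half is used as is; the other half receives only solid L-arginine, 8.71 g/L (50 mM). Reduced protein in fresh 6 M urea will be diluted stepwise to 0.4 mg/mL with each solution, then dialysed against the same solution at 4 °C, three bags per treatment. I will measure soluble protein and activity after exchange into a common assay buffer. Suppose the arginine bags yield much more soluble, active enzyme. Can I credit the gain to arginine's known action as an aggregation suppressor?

Arginine's reputation as an aggregation suppressor comes mainly from refolding buffers containing several hundred millimolar arginine, supplied as the hydrochloride or titrated to the pH of the control. Here, 8.71 g/L at 50 mM corresponds to 174 g/mol, which is the free base, and nothing is added to neutralise it.

The comparison therefore depends on whether the phosphate can hold the pH. At pH 8.0, roughly nine tenths of the 20 mM phosphate is already dibasic, leaving about 2 mM able to donate a proton. Arginine consumes this, giving about 2 mM cationic and 48 mM neutral arginine. With an amino group pKa near 9.0, the resulting pH is approximately 9.0 + log(48/2), or 10.4. Dialysis against the same solution maintains that shift.

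A difference of more than two pH units matters for a reduced protein that must form three disulfides. Cysteine thiols have pKa values near 8.5, so they will be mostly protonated in the control and mostly reactive thiolate in the arginine bags, favouring oxidation and the reshuffling of incorrect pairs. The protein will also carry more negative charge, which can itself suppress aggregation. Either effect could produce much more soluble, active enzyme, whereas 50 mM is a low dose for arginine's usual action.

Residual urea, protein concentration and temperature are matched, so they do not explain the gain. The common assay buffer removes any direct effect of pH on the activity measurement, but cannot undo differences in how the protein folded. Three bags per treatment simply reproduce the same confounding.

The gain cannot be credited to aggregation suppression by arginine, because there is a substantial risk that alkaline pH produced much or all of it. The arginine solution should be titrated with HCl to match the control at 4 °C before the comparison is run.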